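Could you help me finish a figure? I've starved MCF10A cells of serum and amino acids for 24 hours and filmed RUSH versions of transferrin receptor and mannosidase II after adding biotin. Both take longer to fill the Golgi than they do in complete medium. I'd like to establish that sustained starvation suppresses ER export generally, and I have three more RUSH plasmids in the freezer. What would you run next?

Every RUSH arrival time includes biotin entry and unhooking, which starvation might itself delay. Your spare plasmids inherit that ambiguity, so I would do this instead.

1. Add a mutant FKBP cargo that disaggregates with 50 µM synthetic ligand (SLF).
2. Follow natively tagged ERGIC-53 into new puncta, which requires no release.
3. Run both beside RUSH in fed cells and after 2 and 24 hours of starvation, since they may recover while RUSH does not.
4. Write "general suppression" only where all three slow. Describe a RUSH-only delay as specific to the cargo or assay.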